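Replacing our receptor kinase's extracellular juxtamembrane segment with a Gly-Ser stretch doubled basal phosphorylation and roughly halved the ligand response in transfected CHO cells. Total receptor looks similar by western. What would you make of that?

The native segment probably helps hold the receptor off and couples ligand binding to the active transmembrane arrangement. A flexible replacement could loosen both.

First check how you calculated the response, though. Doubling basal halves the fold stimulation even if the stimulated signal is unchanged, which would suggest only lost restraint.

The main alternative is intracellular retention, which can raise basal activity and reduce ligand access without changing total receptor. Compare surface levels by flow or biotinylation, then run a ligand dose response in serum-starved cells at low, matched surface expression.

If the difference holds, try half-segment swaps and a same-length helical linker to separate specific contacts from rigidity. Matching residue count may not preserve spacing, so before concluding that the sequence is required, see whether a shorter or longer Gly-Ser stretch restores regulation. Also check whether you removed a cysteine, since an unpaired partner can drive dimerization, visible on a nonreducing blot.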